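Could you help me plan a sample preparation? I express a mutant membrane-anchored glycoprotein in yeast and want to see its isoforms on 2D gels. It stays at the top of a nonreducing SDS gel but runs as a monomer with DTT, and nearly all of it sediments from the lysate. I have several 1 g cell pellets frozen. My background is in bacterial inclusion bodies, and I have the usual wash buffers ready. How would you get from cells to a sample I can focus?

Leave out any inclusion body wash that contains Triton X-100. Your aggregates may sit in membranes, and Triton can turn them into larger ones that resist even reducing focusing buffer. You could then discard most of your protein when you clarify the extract.

1. Break one cell pellet in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Preclear at only 800 × g for 5 minutes, since harder spins can remove aggregates.
2. Collect membranes at 16,000 × g for 45 minutes at 4°C. Skip washing, or rinse with that same detergent-free buffer.
3. Resuspend directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature. CHAPS is acceptable here, and DTT is essential.
4. Repeat the 45-minute spin at 20°C, keep both fractions, and add ampholytes to 0.5% to the supernatant.

This advice rests on limited, qualitative evidence, so check your recovery. Boil the pellet in 4% SDS with DTT and immunoblot it beside an equal proportion of supernatant.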